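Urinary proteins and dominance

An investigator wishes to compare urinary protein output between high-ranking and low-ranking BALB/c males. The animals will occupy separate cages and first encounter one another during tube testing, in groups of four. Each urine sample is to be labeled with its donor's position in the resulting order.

Even chance wins create an order, so verify it before labeling samples. Unfamiliar, singly housed C57BL/6J males rank unstably through a week of tube contests, and more steadily after resident-intruder encounters. Evidence is limited, laboratories differ, and the pattern is not established for BALB/c, so check these animals directly. Test all pairs twice daily for at least seven days. Use any group's order that persists through at least four round robins. Where it shifts, assign no positions, try having each pair meet in both home cages, and repeat the tournaments.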